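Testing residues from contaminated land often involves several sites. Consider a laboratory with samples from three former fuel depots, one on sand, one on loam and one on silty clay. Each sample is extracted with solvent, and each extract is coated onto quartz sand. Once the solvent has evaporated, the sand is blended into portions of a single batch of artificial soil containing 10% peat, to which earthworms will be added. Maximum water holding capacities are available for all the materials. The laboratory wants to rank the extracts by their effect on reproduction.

Moisture is chosen for the substrate that the animals inhabit. When worms are placed directly in different natural soils, those soils should be matched at a matric potential near −40 hPa (pF 1.6). This commonly takes 65–80% of holding capacity, and a fine soil left at 60% can be as dry as −1,600 hPa. Here, however, only the extracts reach the vessels. The pores of the depot soils play no part, and the conventional 40–60% rule for artificial soil applies.

Select one level, such as 55%, for every treatment. With capacity and existing moisture both expressed in grams per gram of dry soil, the water required is dry mass × (0.55 × capacity − existing moisture). Use the artificial soil's capacity throughout.

Give every vessel the same amount of carrier sand, and include both untreated and solvent controls. Pack the vessels uniformly, weigh them regularly, and maintain water content within 10% of its intended value. Provided the controls reproduce adequately, the extracts can be ranked from their dose response curves in the ordinary way.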